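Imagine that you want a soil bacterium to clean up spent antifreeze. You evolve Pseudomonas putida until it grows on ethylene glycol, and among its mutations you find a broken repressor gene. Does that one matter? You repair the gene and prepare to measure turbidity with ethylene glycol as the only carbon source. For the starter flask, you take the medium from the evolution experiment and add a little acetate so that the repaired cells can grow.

Now ask which cell does best in that flask. Everybody can eat acetate, but a cell that breaks the repressor again gets a second meal, and there are many ways to break a gene. Its descendants accumulate before you take a single reading. Washing keeps them, your assay turns cloudy, and you wrongly conclude that the mutation never mattered.

So take ethylene glycol out of the starter, and out of the recovery plates and stocks too. Try acetate alone and another candidate, such as succinate. I cannot promise that either is neutral, so compare them. You want both strains to grow, the evolved parent to keep its phenotype, and as few repaired cultures as possible to escape.

Then raise about eight starters from separate verified colonies, because wells filled from one flask share its mutants. Wash, transfer to ethylene glycol, include supplemented viability controls, and watch each curve for at least five days. If cultures take off at odd times, sequence the entire repressor gene. If it is intact, retest isolates and sequence their genomes.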